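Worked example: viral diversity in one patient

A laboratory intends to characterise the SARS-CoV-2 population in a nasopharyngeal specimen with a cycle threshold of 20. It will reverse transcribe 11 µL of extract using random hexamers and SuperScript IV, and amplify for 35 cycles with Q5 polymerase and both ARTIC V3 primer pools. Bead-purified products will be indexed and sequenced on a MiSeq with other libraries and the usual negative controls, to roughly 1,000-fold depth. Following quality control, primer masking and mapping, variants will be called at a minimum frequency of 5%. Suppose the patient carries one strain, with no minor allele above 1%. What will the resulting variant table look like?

The important detail is the cycle threshold of 20, which implies very roughly a hundred thousand or more genome copies entering reverse transcription. False intermediate frequencies arise mainly when amplification starts from a handful of molecules, so that one early error or a little contaminant becomes a large share of the product. Here, each amplicon starts from thousands of templates at least. A single copying error is diluted far below 5%, and Q5 adds very little at any one site, even over 35 cycles. Contamination would have to rival an abundant template, and ordinary index misassignment is well under 1%. At 1,000-fold depth, a call needs about 50 reads, whereas a 1% allele supplies about 10.

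The table will therefore list the strain's differences from the reference, at or near 100% frequency, with essentially nothing at intermediate frequencies. An isolated low-frequency call at a homopolymer or in a poorly covered amplicon would not resemble a second lineage. The genuine minor alleles fall below the cutoff, and the specimen reads as a single infection.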